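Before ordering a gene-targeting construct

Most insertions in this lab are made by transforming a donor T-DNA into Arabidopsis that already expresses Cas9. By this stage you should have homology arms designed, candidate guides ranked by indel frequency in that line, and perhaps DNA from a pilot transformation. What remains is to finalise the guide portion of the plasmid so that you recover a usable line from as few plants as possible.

1. Use one cassette of the best guide. Where it targets efficiently, additional cassettes, identical or different, may add no cutting and can reduce precise knock-ins severalfold.

2. Judge yield by correct full-length alleles, amplified with primers outside both arms. Junction-positive rates can stay high and conceal the loss.

3. Keep that construct if a few percent are precise. Extras seem to help only where single guides target poorly.

4. Test any alternative beside the original, comparing precise counts. Evidence is sparse and varies between labs, so verify this locally.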